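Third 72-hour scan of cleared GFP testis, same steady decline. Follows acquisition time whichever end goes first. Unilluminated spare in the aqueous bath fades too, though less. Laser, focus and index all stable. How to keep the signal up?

Try adding 1% (w/w) EDTP (Quadrol, not EDTA), which brightens GFP and slows both bleaching and dark fading. The spare shows that GFP is fading just from sitting in the medium, and the extra loss in the scanned testis is probably photobleaching or local warming. I'd work in this order.

1. Add 1 g EDTP per 99 g to the matching solution, any mounting gel and the bath, so it doesn't wash out. Allow roughly a day to equilibrate in the dark, then recheck the index. Don't add more, since it can distort tissue.
2. Check the medium. A stable index doesn't mean stable chemistry, so compare the pH of fresh and used bath. GFP dims as pH falls towards 7 and below, and sugar-based media can acidify with age or heating. Make it fresh, buffer it to about pH 8 unless the recipe is meant to be more alkaline (as with EDTP), and keep it near 20 °C if it stays dissolved.
3. Cut the time and light dose. Crop empty tiles, use 10% overlap and take the coarsest sampling that answers your question. Doubling the z step roughly halves both.
4. Limit contact with the bath if fading persists. Equilibrate with EDTP, then image in index-matched silicone and mineral oil, if your objective and chamber allow it. This limits leaching and air exposure, but medium remains inside the tissue, so a harmful recipe still needs replacing. Buffered iohexol is a gentle alternative.
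5. Anchor the GFP. If fixation was light, post-fix in 4% PFA for a few hours at 4 °C and wash well before matching. For new tissue, consider SHIELD.

EDTP's protection is partial and may differ in testis or your medium. Before a fourth scan, keep matched pieces dark for 72 hours in used medium, fresh medium with and without EDTP at the same pH, and oil, with a post-fixed piece alongside in the used medium. Once equilibrated, image them briefly each day against a bead standard, giving one region of each the full scan dose to check bleaching. Recovery when a faded piece goes into fresh medium without EDTP suggests pH quenching, while protection by post-fixation suggests leaching.

If it still fades, stain with an anti-GFP nanobody carrying a stable far-red dye and post-fix it. For intensity comparisons, revisit a reference region every few hours to estimate the decay, though correction won't recover cells already lost in the noise.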